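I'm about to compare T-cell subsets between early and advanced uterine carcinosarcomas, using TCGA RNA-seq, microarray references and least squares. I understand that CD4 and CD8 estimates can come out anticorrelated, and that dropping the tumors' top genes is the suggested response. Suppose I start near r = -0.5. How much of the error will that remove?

I can't give you a fraction. Dropping those genes weakens the anticorrelation, but has not been shown to reduce error in the estimates. Extreme genes are probably shunting signal between the two references. However, the references may just be too alike to separate, and the genes you discard may hold real differences.

It is still your best bet at -0.5. From every tumor, pick the remaining signature gene with the greatest expression. Eliminate the combined list throughout the tumors and references, refit, and recalculate Pearson's r. Run further rounds until it exceeds -0.3.

You would then finish above -0.3 by construction, so the distance traveled measures no gain in accuracy, and the endpoint says nothing about biology. Present both values with the gene list, and make sure you still have markers that tell CD4 from CD8.

Your stage comparison rests on that distinction, so check it against staining for each subset. Your fallback is to refit with a single T-cell reference, since the two coefficients aren't comparable and cannot be added. Go ahead with pruning, and budget for the staining now.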